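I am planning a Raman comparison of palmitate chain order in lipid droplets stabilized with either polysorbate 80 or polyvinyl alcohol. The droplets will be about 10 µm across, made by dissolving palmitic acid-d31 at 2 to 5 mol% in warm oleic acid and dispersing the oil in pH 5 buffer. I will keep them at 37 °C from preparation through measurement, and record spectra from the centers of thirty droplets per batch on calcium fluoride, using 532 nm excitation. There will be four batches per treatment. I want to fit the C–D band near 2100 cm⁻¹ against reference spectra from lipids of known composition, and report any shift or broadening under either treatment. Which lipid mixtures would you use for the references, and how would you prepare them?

The natural references are palmitic acid-d31 in oleic acid at the droplet concentrations, provided that the band reports chain order rather than some other difference.

Crystallization could confuse the comparison. With a melting point of 336 K and a fusion enthalpy near 54 kJ/mol, ideal solubility at 310 K is exp[−(54,000/8.314)(1/310 − 1/336)] ≈ 0.20, comfortably above 5 mol%. Soap formation should be slight at pH 5, and clean oleic acid absorbs too little at 532 nm for appreciable heating at modest power.

The label matters more. Neighboring deuterated chains can couple vibrationally, especially in crystals, so neat d31 differs from dilute d31 for reasons besides conformation. Any ordered reference therefore needs the same isotopic dilution.

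Neither stabilizer has a band near 2100 cm⁻¹, and the interface contributes negligibly at a droplet's center. However, polysorbate 80 need not stay at the interface. Unlike polyvinyl alcohol, it could dissolve appreciably in oleic acid and carry water inward, shifting the band through solvation. Its micelles could also extract palmitate, although a concentration series and the C–D/C–H ratio would cover that.

The recommended references are therefore 1, 2, 3.5 and 5 mol% d31 in the same oleic acid lot. Weigh the components into glass, dissolve briefly at 65 to 70 °C under nitrogen, and equilibrate against the pH 5 buffer at 37 °C. For an ordered endpoint, melt the same fractions into ordinary palmitic acid and cool slowly. Measure everything on calcium fluoride at 37 °C with identical optics, using unlabeled oleic acid as background and treating the four batches as replicates.

The one added precaution is a matched, hydrated reference spiked with polysorbate 80, at perhaps 1 and 5 wt%. A shift reproduced there could not be assigned to chain order alone.

Both treatments will very probably resemble the liquid references. Little or no difference between them is expected, with moderate confidence because polysorbate uptake is unknown.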